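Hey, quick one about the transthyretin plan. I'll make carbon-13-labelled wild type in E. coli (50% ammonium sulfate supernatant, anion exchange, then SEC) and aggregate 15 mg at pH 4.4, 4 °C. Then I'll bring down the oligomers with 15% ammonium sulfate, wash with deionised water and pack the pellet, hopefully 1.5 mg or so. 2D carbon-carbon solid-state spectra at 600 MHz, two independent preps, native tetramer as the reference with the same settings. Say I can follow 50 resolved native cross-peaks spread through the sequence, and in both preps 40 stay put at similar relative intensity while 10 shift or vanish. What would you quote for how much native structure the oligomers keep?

Carbon chemical shifts are sensitive to backbone conformation and packing, so a cross-peak that keeps its position and relative intensity is good evidence of a native-like local environment. You have 40 out of 50, spread through the sequence and reproduced in two preps.

With only about a tenth of the protein ending up in the pellet, I'd ask whether leftover tetramer could be supplying those native peaks. It would have to make up much of the sample to do that. But your purification already shows that the tetramer stays soluble in 50% ammonium sulfate, and you're collecting at just 15%. That's a wide margin even allowing for the lower pH. Trapped liquid would carry roughly tens of micrograms, assuming ten microlitres or so at a few mg/ml, against your 1.5 mg, and the water wash reduces that further. Substantial tetramer would also leave signal at the native positions of the ten peaks that move or vanish. So I'm comfortable attributing the spectrum to the oligomers.

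I'd quote about 80% of the monitored sites as retaining a native-like environment, with 40 of 50 resolved cross-peaks unchanged in both preparations. The other 20% mark sites with altered conformation, contacts or mobility, and mapping them onto the structure will show where the changes lie. The oligomers keep a largely native fold.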